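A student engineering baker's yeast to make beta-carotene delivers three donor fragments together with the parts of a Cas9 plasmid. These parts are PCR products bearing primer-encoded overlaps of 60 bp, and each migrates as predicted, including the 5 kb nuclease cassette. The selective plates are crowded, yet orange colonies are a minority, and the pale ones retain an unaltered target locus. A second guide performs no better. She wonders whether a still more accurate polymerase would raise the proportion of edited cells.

Fidelity describes how accurately bases are copied and does not guarantee that a product is complete. A long amplicon may lack its terminal overlaps while migrating normally. The marker and origin can then form a circle without it, so selection is satisfied although editing never occurs.

The student should let the condition of the ends choose her enzyme. She dilutes each purified part and attempts a second PCR with primers about 20 nucleotides long, placed at the outer edges of the overlaps. Unlike her tailed primers, these cannot supply absent sequence. A reaction without template detects contamination, and a correctly built plasmid, if available, validates the assay.

Any part that fails while this plasmid amplifies should be remade from its starting template with a different polymerase and checked again. PrimeSTAR GXL is a reasonable candidate even though its stated fidelity is lower than Phusion's. Plasmids saved for later work should be sequenced.

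A positive reaction establishes only that some ends are complete, and the explanation rests on limited, indirect evidence. She should therefore compare the proportion of edited colonies before and after the change, expecting some pale ones to remain.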